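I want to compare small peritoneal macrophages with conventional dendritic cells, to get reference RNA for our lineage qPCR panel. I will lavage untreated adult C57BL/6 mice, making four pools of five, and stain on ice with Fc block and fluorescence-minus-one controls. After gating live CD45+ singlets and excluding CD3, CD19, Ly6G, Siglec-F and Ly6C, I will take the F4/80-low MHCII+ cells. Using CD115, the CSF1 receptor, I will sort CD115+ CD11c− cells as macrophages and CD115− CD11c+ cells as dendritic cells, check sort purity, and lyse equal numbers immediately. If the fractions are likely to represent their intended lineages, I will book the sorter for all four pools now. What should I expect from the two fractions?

The F4/80-low MHCII+ gate in resting peritoneum contains both monocyte-derived small macrophages and conventional dendritic cells, so the separation depends on the last two markers. CD11c alone would be unreliable because some small macrophages express it. Those cells also carry CD115, however, so they fall in the double-positive quadrant and enter neither tube. The macrophage reference will therefore represent the CD11c-negative subset, which narrows it without changing its lineage.

Loss of surface CD115 could be more serious, since a CD11c+ macrophage that lost the receptor would be collected as a dendritic cell. CD115 is shed or internalized with warmth, inflammatory stimulation and ligand binding. These mice are untreated, lavage needs no warm enzymatic digestion, and staining on ice slows both proteolysis and endocytosis. Little should drive that loss, and the fluorescence-minus-one controls will help place the negative boundary.

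Abundant neighboring cells could also contaminate two fairly rare populations. Peritoneal B cells are MHCII+, but CD19 removes them. Large macrophages are F4/80-high and mostly MHCII-low, so they would have to be misread on two markers. Eosinophils, neutrophils and classical monocytes are covered by Siglec-F, Ly6G and Ly6C, while singlet gating and the purity check address passengers and sorting errors.

The remaining concern is whether enough representative RNA will be recovered. A mouse yields a few million peritoneal cells, so five should give roughly ten million. Even a fraction making up only 0.1% would supply about ten thousand cells before sorting losses. At a few picograms each, that is tens of nanograms of RNA, which is workable for qPCR, and immediate lysis leaves little time for expression to drift.

The CD115+ CD11c− fraction is very likely to be predominantly small peritoneal macrophages, and the CD115− CD11c+ fraction predominantly conventional dendritic cells. The former should be richer in Csf1r and Mafb, and the latter in Flt3 and Zbtb46. Go ahead and book the sorter for all four pools.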